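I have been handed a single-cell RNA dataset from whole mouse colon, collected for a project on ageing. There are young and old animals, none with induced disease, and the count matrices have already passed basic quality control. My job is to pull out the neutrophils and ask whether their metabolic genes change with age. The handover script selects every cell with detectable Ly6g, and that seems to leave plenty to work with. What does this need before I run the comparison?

Selecting on Ly6g is customary, but here it could hand me mostly epithelium. Distal colonocytes strongly express both transcript and protein without any inflammation, unlike their proximal counterparts. I could end up describing colonocyte metabolism.

I will instead require Csf3r and Cxcr2, with Epcam and Krt8 absent. Cells carrying both Ly6g and Epcam need not be doublets. The evidence comes from a narrow range of mice, so I will check which clusters express Ly6g in ours. Healthy colon should yield very few true neutrophils, possibly too few for this comparison.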